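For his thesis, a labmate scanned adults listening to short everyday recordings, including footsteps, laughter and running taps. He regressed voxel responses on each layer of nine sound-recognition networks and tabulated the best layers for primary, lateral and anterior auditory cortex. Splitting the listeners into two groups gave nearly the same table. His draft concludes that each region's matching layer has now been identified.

The split establishes repeatability under regression only. Representational similarity analysis compares stimulus-pair dissimilarities without reweighting units, and can replicate equally well while selecting substantially different layers. He should build a second table that way, choosing layers by Spearman correlation with each region's dissimilarities. After scaling depths from zero to one, he should correlate the two tables and set that beside each table's split-group correlation. A large shortfall signals dependence on the metric. The thesis should name layers outright only where both tables agree. What survives may simply be that non-primary cortex lies deeper than primary.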